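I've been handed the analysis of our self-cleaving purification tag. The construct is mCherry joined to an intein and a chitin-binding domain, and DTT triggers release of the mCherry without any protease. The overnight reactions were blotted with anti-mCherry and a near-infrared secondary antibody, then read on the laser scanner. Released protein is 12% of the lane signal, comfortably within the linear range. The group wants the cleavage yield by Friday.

Linearity doesn't tell me whether both species give equal signal per molecule. Free mCherry can blot so weakly that my 12% could conceal a mostly finished reaction. I don't know whether that happens with this construct, so I'll check.

I'll probe for the chitin-binding domain and compare fractions, then measure release by size-exclusion chromatography, which avoids transfer. If I can get completely cleaved material, equal loads will give me k = cleaved signal/uncleaved signal, and yield = product/(product + k × precursor). Meanwhile, I'll label 12% as possibly a severalfold underestimate.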